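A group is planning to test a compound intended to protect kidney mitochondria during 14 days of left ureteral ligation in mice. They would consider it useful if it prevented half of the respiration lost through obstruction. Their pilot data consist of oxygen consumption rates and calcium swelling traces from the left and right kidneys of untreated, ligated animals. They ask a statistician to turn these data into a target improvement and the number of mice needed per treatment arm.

The target depends on the total loss, so begin with how each rate arises. Let S be mean respiration after sham surgery. Let a be the loss in the obstructed kidney, and b the loss in the contralateral kidney, which filters more and shares the animal's circulating signals. The pilot measures

O = S − a and C = S − b, so that C − O = a − b.

Adding the same amount to S, a and b leaves both measurements unchanged. No number of pilot mice can therefore determine a. Using C − O assumes that b is zero, yet contralateral mitochondria can be substantially impaired by day 14.

The desired improvement is δ = a/2. For 80% power at a two-sided 5% level, each arm needs approximately n = 16σ²/δ², where σ is the between-mouse standard deviation in obstructed kidneys. Substituting a − b for a multiplies n by [a/(a − b)]². If b were half of a, the group would halve its target and order four times too many mice. Compensation, which makes b negative, would cause the opposite error. Evidence on the size of b is thin, so it must be measured.

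1. Run a new pilot with concurrent, time-matched shams, processing all three kidney groups together at equal protein concentration.
2. Measure respiration with pyruvate plus malate and with succinate plus rotenone, since b can differ between them.
3. For swelling, retain absolute absorbance at 520 nm alongside (initial − final)/initial, because normalization hides baseline changes. Check low readings with EGTA and cyclosporin A, and compare recovery, since preparation quality also affects scattering.
4. Estimate S − O, S − C and the paired C − O with confidence intervals for each endpoint. Neglect b only where the interval for S − C excludes a meaningful difference.
5. For the chosen respiration endpoint, set δ = (S − O)/2 and calculate n. Repeat across the interval for S − O to show how uncertain the required number is.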